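# Use less repair inhibitor for CometChip in air-liquid interface bronchial cultures

Detecting bulky DNA adducts by alkaline CometChip relies on hydroxyurea (HU) and cytarabine (AraC) to trap excision repair intermediates as strand breaks. For primary human bronchial epithelium differentiated at the air-liquid interface (ALI), the natural choice is the standard monolayer recipe of 1 mM HU with 10 µM AraC. However, that recipe raises DNA damage in ALI vehicle controls, while a quarter of it still reveals benzo[a]pyrene damage. The same cells in monolayer tolerate the standard recipe, though this contrast and the size of the ALI rise are less certain.

The inhibitors may raise background by trapping spontaneous repair, but that isn't established. Why ALI cultures would be more susceptible is unknown. Don't assume that differentiation is responsible, since medium, inhibitor delivery and harvest also differ between formats.

Use **0.25 mM HU and 2.5 µM AraC in the basal medium** throughout a 24-hour exposure. This pair reveals benzo[a]pyrene damage without itself adding cytotoxicity. Expect about 20% tail DNA in vehicle controls, against 10–20% without inhibitors. Background still rises in some runs, so compare each arm with its own vehicle control.

Apical dosing in 25 µL of buffered saline with 0.5% DMSO works on a 0.33 cm² insert. With the reduced pair, benzo[a]pyrene raises tail DNA from about 0.57 µg/cm² and gives no clear signal at 0.23 µg/cm² or below. At 1.14 µg/cm² with inhibitors, it is also cytotoxic. Don't drop the inhibitors to lower background, because benzo[a]pyrene looks negative from 0.04 to 1.14 µg/cm² without them.

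The standard recipe remains reasonable for monolayers whose controls stay low. The reduced pair also works in bronchial monolayers, revealing benzo[a]pyrene damage from about 0.1 µg/mL with background similar to that of ALI cultures. Start with the reduced pair for other donors, 3D tissues, media, exposure times and bulky-adduct agents, but don't assume that it transfers unchanged.

When conditions change, run a short titration around the reduced pair, including a no-inhibitor group, with vehicle and a positive control such as 0.57 µg/cm² benzo[a]pyrene. Confirm that the inhibitors reveal damage without adding cytotoxicity or pushing vehicle controls above 20–30% tail DNA.

When moving the assay from monolayers to ALI bronchial cultures, cut both inhibitors fourfold, to 0.25 mM HU and 2.5 µM AraC.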